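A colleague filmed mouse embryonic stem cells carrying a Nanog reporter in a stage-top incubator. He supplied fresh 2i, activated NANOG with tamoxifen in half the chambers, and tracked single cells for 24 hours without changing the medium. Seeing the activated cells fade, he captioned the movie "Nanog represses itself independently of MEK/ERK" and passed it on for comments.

The caption is premature. CHIR99021 in 2i brings phosphorylated ERK back from about hour 8 despite 1 µM PD0325901, even without NANOG activation, so most of this movie may show ERK-active cells. Film cells adapted for two passages to PD alone in serum/LIF, which sustains suppression and abolishes the autorepression retained in 2i. Keep uninduced chambers for each medium. Because laboratories report mixed results, blot phosphorylated and total ERK from sister dishes across all 24 hours. Claim independence only if cells still fade while ERK stays off.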